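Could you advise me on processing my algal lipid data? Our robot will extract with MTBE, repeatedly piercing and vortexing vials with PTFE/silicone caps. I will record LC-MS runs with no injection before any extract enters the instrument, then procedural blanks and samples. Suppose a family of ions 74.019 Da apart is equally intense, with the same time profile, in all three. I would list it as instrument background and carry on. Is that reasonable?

Yes, it is. That spacing indicates polysiloxanes, which repeatedly pierced PTFE/silicone septa do release during MTBE extraction. Contamination from the caps, however, arrives with the extract and raises the peaks above those in an empty run. Yours would be at full strength before anything from an extraction vial had entered the instrument. Whether they come from the system or room air, switching to plain PTFE discs would not remove them. Keep your caps, mark those ions as background, and process the algal lipids as planned.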